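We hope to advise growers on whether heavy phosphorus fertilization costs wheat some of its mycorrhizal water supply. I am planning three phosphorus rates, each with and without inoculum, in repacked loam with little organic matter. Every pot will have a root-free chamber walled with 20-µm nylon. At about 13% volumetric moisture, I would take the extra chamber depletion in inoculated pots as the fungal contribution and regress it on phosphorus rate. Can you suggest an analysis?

Your slope depends on what that extra depletion means. The nylon itself restricts flow in drying loam, so the fungi may only be recovering water that would move unaided in undivided soil. A decline with phosphorus could then describe your chambers and say little about growers' fields.

Dry replicate fungus-free cores, with and without mesh at mid-height, at similar evaporation rates. Read tensiometers 1.25 cm above and below that level, treating anything beyond their failure at about −80 to −150 kPa as extrapolation. A larger potential difference with mesh reveals a barrier.

Next, use the retention curve to turn the lower readings into predicted chamber water contents with and without mesh. Do this at the actual pot moisture of all six treatments, because phosphorus can change plant size and water demand. Check that fungus-free chambers match the mesh prediction.

If there is no barrier, run your planned regression. If there is one, plot depletion relative to both baselines against phosphorus rate, and don't present the whole inoculation difference as water that growers stand to lose.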